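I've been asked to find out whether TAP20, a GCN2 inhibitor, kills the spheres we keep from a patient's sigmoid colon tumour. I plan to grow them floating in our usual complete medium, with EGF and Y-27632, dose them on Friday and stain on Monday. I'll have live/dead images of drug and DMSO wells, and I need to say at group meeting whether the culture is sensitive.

Our medium could mislead me: Y-27632 abolishes the core death TAP20 causes in unstarved spheres. Results differ between labs, so I need to check ours. I'll grow spheres with and without it, comparing each treated set with its own healthy DMSO control. If both are negative, I'll check TP53 and confirm that TAP20 blocks starvation-induced ATF4 in monolayers. Cutting glutamine wouldn't settle anything, since GCN2 inhibition can kill or protect starved cells. If cores die only without Y-27632, I'll present both conditions and won't call the culture resistant.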